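Blocking a herpesvirus's polymerase is meant to reveal whether a host response needs viral genome replication. Drugs and gene deletion both prevent a rise in host transfer RNA, yet replication is unnecessary for it. They possibly agree because each also leaves the cell with far less viral RNA.

Comparing two detector spacings is meant to show that an optical oxygen probe reads muscle rather than fat. The readings can match while both are probably blunted by the fat that each samples. In both examples, the confirming test inherits the weakness of the original.

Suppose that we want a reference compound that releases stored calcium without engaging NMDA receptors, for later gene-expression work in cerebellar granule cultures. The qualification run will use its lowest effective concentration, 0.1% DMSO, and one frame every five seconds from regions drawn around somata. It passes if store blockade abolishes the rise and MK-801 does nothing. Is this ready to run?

The two criteria resemble the two polymerase blocks, and, like the two light paths, they sample the same material. A compound can meet both while driving substantial NMDA receptor influx, probably in neurites. We could then attribute receptor-driven gene expression to stores. Amend the run as follows.

1. Test several concentrations with no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and both.
2. Measure somata, neurites and all cellular area separately, confirming an NMDA response in each.
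3. Add ⁴⁵Ca with the compound for ten minutes. Wash with ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count.
4. Calculate fractional block as 1 − (compound with blocker − blocker alone)/(compound − vehicle).
5. Reject the compound as a reference if MK-801 blocks evoked uptake at the working concentration, even when the somata pass.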